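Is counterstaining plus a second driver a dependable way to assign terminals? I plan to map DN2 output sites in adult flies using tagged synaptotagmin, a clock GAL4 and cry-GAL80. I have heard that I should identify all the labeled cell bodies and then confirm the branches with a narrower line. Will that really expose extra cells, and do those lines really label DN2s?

Yes to both. Counterstaining reveals the s-LNvs and DN1as that cry-GAL80 leaves labeled with at least one clock driver. Using bright, non-stochastic GFP, anti-PER and anti-PDF, compare about ten brains each with and without GAL80 at identical settings. Every parent-driver group remains a possible source of terminals until shown to be dark. Clk9M-GAL4 with Pdf-GAL80 labels DN2s, as does the weak R43D03-AD; VT003234 split, traceable with cytosolic 20xUAS-6xGFP. Each usually marks one of the pair. If extra cells persist, keep assignments tentative and report only terminals confirmed in a narrower line.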